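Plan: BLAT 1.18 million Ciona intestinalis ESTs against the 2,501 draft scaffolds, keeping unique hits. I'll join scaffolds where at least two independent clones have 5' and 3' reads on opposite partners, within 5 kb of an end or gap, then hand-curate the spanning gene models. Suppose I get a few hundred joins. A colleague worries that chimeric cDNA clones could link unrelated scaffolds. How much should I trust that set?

If I ended up with false joins that passed every filter, I would first ask whether two chimeras had linked the same pair of genes. Suppose, roughly, that I have 500,000 paired clones and 1% are chimeric. Of those 5,000, perhaps 200 to 1,000 would have both reads near an end or gap. That would swamp a single-clone rule, but I need the same pairing twice. Even if uneven expression leaves effectively only 300 eligible genes, there are about 90,000 ordered pairs, giving from less than one to about six coincidences. They would cluster among abundant transcripts, and curation should expose many as two complete, unrelated genes fused together.

That calculation fails if my two clones are copies of one ligation event, through library amplification or re-arraying. Requiring different insert endpoints or different libraries largely removes that route.

I would also consider Ciona's high polymorphism, since two haplotypes assembled separately could produce reproducible links. However, reads from duplicated regions should mostly fail the unique-hit filter, and the remainder should show overlapping sequence or repeated exons during curation. I would expect occasional cases, far too few to dominate.

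I would trust the large majority of these joins, with chimeras probably accounting for a few percent at most. I would look hardest at two-clone joins involving highly expressed genes or conflicting partners, and use genomic PCR for important doubtful cases. The joins establish order and orientation, although they leave the intervening gap lengths unknown.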